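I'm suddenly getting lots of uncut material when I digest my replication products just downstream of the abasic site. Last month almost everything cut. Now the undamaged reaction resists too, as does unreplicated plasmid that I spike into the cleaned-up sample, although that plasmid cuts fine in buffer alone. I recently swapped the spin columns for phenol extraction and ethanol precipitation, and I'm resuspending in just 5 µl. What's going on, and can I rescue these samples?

Something carried over from the new clean-up is almost certainly inhibiting the enzyme, since the spiked plasmid only resists in your sample. Residual phenol is my first bet, followed by salt, EDTA or SDS from the stop mix, then ethanol. Resuspending in 5 µl keeps all of these concentrated.

The samples should be recoverable. The easiest rescue is your old spin column, provided it recovers products of this size. Otherwise, bring each to 100 µl with 10 mM Tris pH 8, extract twice with chloroform, and precipitate with 0.3 M sodium acetate, glycogen and 2.5 volumes of ethanol. If the stop mix contains SDS, use 0.2 M NaCl instead of acetate to help keep it soluble. Wash twice with room-temperature 70% ethanol, respin, remove the last droplet and air-dry briefly. Dissolve in 20 µl of Tris, avoiding heat because abasic sites break easily.

Try this on an undamaged sample first, alongside an untreated aliquot digested in five to ten times the usual volume, with plasmid spiked into both. If dilution alone works, you can skip the clean-up. If only the spike cuts, let the pellet dissolve longer before redigesting.

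Keep the spike in future digests. Once it and the undamaged products cut completely, resistance in the damaged sample can again be read as possible single-stranded DNA at the site.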